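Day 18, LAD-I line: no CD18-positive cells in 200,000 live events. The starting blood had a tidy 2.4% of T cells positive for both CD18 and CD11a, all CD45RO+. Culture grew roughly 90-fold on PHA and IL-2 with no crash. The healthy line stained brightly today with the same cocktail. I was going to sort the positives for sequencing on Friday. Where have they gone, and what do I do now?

Most likely they were outgrown. Revertant cells in LAD-I are mainly CD8 effector memory cells, often CD57-positive, which may barely divide with PHA or CD3/CD28, while CD18-negative T cells can grow well. Your CD45RO result fits. If they never divided, a 90-fold expansion would leave about 50 events in 200,000, so zero suggests they also died. The bright control makes reagent failure unlikely, and a negative line does not rule out mosaicism in the patient.

Before Friday, restain an aliquot with a wide scatter gate and look among the doublets, since CD18-positive cells clump more readily. Spike a second tube with 2% healthy cells to confirm you can detect them. Also check the original file for monocyte doublets or carryover from the control, although an exclusively memory phenotype favours real revertants.

If the line is still negative, don't sort it. Use Friday's slot for frozen uncultured PBMCs, or rebook for fresh blood. Sort live CD3-positive, CD14-negative singlets into CD18/CD11a double-positive and negative fractions, including CD8 and CD57 in the panel. Five million T cells should contain about 120,000 positives, and a few thousand are enough for PCR. Extract DNA directly, as they may not grow even once purified.

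Keep a pellet of the line as your nonrevertant comparison. If original blood DNA is all you can get, try deep amplicon sequencing of ITGB2, bearing in mind that the variant will probably be well below 1%.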